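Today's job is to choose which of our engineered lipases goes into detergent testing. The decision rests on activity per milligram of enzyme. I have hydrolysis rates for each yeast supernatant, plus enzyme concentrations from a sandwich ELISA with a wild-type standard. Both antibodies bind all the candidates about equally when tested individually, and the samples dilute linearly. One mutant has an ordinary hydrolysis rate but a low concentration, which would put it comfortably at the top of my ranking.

Sandwich signal depends on both the amount of enzyme and how well it is detected once captured. Capture may disturb a distant epitope, and neither matching affinities nor linear dilution excludes that. Reading a mutant fourfold low would inflate its specific activity fourfold.

Before ranking, I'll purify each lipase, including wild type, from our yeast process and establish its concentration by A280. Each will become its own standard, diluted in enzyme-free supernatant. I'll then remeasure the samples and divide the hydrolysis rates by those concentrations. Only that ranking should decide which enzyme advances.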